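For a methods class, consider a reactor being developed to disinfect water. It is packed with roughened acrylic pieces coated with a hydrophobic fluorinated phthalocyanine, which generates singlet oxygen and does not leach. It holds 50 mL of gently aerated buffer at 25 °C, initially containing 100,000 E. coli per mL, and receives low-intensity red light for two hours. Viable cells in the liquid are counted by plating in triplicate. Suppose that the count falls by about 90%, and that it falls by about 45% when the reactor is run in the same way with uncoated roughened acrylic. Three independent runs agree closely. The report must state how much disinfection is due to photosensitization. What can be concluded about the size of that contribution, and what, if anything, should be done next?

Can I simply subtract the control? That gives 90 − 45 = 45 percentage points. If the losses instead act independently, relative survival is 0.10/0.55 ≈ 0.18, so about 82% of the cells that would otherwise remain are removed. Both calculations assume that background loss is the same on both packings.

Could light, aeration or buffer break that assumption? These were matched, so their direct effects are covered. Could dissolved dye keep killing on the plates? It does not leach. Could the difference be noise? Three closely agreeing runs make that unlikely, although they would reproduce a systematic error just as faithfully.

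What, then, removes 45% in the control? Weak red light and two hours in buffer should do little to E. coli, so I suspect attachment to the rough acrylic. Plating the liquid cannot distinguish a dead cell from a living one stuck to the packing.

Would attachment be the same after coating? Nothing stated ensures that. A hydrophobic fluorinated layer changes the surface and could retain more cells or fewer. The coating might therefore lower the count without light, and bare acrylic would never reveal it. Singlet oxygen also travels only a very short distance in water, so capture and killing may be linked.

What can I report now? The illuminated coated reactor lowers suspended viable counts by about 90%, against 45% for bare acrylic, but the photosensitized share is undetermined.

I would next run the coated packing in darkness alongside illuminated runs, otherwise identically and three times, and report the light-dependent contribution as the log ratio of dark to illuminated survivors. My one precaution would be to detach and plate cells from both packings, so that retained survivors are counted. I expect some real photokilling, but I am unsure of its size and confident that the present data cannot establish it.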